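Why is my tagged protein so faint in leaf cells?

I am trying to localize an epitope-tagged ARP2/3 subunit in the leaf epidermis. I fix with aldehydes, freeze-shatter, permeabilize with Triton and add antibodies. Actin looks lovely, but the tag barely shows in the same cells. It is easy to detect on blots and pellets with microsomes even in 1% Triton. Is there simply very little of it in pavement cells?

You may be rinsing it away. Surviving Triton in microsomes does not guarantee retention in aldehyde-fixed cells, and your actin shows that antibodies got in.

Crosslink with MBS before any aldehyde. Give the tissue 20 minutes in fresh 400 µM MBS, then an hour in 200 µM MBS with 2% formaldehyde and 0.5% glutaraldehyde. Use PIPES-EGTA-magnesium buffer, pH 6.9, with 0.05% Triton for both. Afterward, 0.1% Triton is tolerated. Don't count on saponin instead, as that swap is untested. The evidence for MBS is only qualitative, so process some leaves without it too.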